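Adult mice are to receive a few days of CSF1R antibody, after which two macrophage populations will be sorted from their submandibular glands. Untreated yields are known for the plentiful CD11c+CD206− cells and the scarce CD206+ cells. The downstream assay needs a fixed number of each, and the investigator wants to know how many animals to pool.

Budget for heavy loss of both populations, then measure each in a pilot before fixing animal numbers.

A treated mouse yields B × r cells of a subset, where B is its age-matched untreated yield and r is the fraction retained. Collecting N cells with safety factor S therefore takes N × S ÷ (B × r) mice, rounded up. Both tubes must fill, so the larger answer governs.

Could one r serve for both? Total retention is (B₁r₁ + B₂r₂) ÷ (B₁ + B₂), which approaches r₁ when the first subset dominates and reveals little about r₂. Nor does a shared developmental need for CSF1R make them equal, since brief blockade tests the immediate needs of established cells.

CD11c+ cells fall markedly, whereas CD206+ outcomes range between labs from relative sparing to marked loss, for untested reasons. Either product could thus be smaller. Provisionally set both retentions at 0.05–0.2, then substitute treated-to-isotype ratios of absolute counts per gland on your regimen. Because yield also depends on extraction, check stained sections before calling depletion selective.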